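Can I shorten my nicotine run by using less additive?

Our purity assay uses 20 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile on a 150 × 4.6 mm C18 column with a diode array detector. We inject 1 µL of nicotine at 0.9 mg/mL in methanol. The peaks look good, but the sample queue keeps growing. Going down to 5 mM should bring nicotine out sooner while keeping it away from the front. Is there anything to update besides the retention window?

Stay at 20 mM and gain speed another way. The salt is probably also the reason your methanol injections behave. At a quarter of that level, the same microlitre can yield deformed peaks that differ between consecutive runs, even though it looks negligible beside a void volume of roughly 1.5 mL. In a purity assay, you could mistake that deformation for a contaminant.

Raise the acetonitrile a little instead. Measure k = (tR − t0)/t0 at two or three compositions, where tR is the retention time and t0 the dead time. Plot log k against organic fraction, which is roughly linear, and choose a faster setting that still resolves your impurities. Heating the column also shortens the run.

If you must cut the additive anyway, switch the sample solvent to mobile phase or, failing that, inject only 0.5 µL.

No dependable minimum salt level is known, so do not assume that 10 mM is a safe compromise. Qualify any change by stacking six or so chromatograms of your most concentrated real preparation and confirming that both outlines and areas agree.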